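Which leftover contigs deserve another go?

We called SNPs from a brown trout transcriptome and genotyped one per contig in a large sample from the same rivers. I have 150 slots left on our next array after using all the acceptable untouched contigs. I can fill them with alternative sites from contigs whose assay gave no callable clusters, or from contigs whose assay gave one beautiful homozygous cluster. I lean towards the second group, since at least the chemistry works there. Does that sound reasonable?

Predicted SNPs on one transcript contig often rest on the same few reads, so they tend to be wrong together. Your single cluster suggests that those reads contain errors or a rare haplotype. An uncallable assay more likely hit an intron or a variant under an oligo, which says little about sites further along.

So choose the failed group. Expect it to yield about as well as untouched contigs, and roughly one and a half times as well as the monomorphic group.

Place the new oligos away from the failed ones, and prefer sites with at least three minor-allele reads, ideally from separate trout. That cutoff is an untested precaution and tilts the panel towards common alleles. Take monomorphic contigs only if slots remain, however well they score.

Judge the outcome by the fraction of assays that work multiplied by the fraction of those that are polymorphic. The ranking rests on thin evidence, and short exons or dense variation could weaken it, so check both fractions in each group with binomial confidence intervals.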